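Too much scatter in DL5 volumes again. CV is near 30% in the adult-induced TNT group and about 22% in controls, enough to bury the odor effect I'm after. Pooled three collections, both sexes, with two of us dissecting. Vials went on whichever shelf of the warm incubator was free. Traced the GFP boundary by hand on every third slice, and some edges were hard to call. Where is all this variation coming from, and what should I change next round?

My best bet is that pooling sexes and collections, together with uncertain tracing, produces much of the scatter in both groups, with uneven induction and possibly TNT damage adding to it. I wouldn't interpret 30% versus 22% yet, since that gap arises easily by chance at typical sample sizes.

Start with the data you have. Plot volumes by sex, collection and dissector within each genotype and odor condition, so the odor effect isn't inflating the CV. Females are generally larger, and crowding changes body size. Then have both of you retrace ten coded stacks twice. A repeat-tracing CV near 5% means the trouble lies in the flies or preparation, whereas 15% would explain about half your control variance.

If sex or collection stands out, use one sex, fix parent numbers and laying time, and collect within a 24-hour window. Split every collection between odor and solvent, and include collection in the analysis. If the dissector matters, standardize fixation time, mount with spacers, and each take equal shares of every group.

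If tracing is the problem, add nc82 and outline every slice at about 1 µm spacing, using an agreed boundary rule. Assuming your GFP is also under GAL80ts, weak induction gives dim edges, and TNT may change how the axons fill the glomerulus, so an independent boundary helps with both.

Shelf temperature is the next suspect, because a degree or two changes GAL80ts activity and therefore toxin dose. Log it in a water-filled vial on each shelf, then keep all groups intermixed on one stable shelf for identical times. Anti-TNT staining in a few brains will show whether induction is even. TNT can damage olfactory axons, especially in young adults and with warmer induction, so score your stacks blind for beading, fragmentation and loss. Try about eight adult days at 17°C, then four at 27.5°C during odor exposure. These are starting values for DL5, so recheck the axons and confirm the block, for example by imaging projection neuron responses.

I'd make all these changes next round, since most are cheap. Average both lobes per fly and test the genotype by odor interaction on log volumes. At 15% CV, detecting a 20% change takes about 12 flies per group, and showing that TNT removes it takes about twice that. If scatter persists, use a neighboring glomerulus unresponsive to your odor as a size covariate.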